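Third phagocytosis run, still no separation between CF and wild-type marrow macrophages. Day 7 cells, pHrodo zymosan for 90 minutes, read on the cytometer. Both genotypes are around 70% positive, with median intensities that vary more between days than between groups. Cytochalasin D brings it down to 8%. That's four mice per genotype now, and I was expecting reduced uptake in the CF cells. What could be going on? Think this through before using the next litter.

My best bet is that there is little difference to find with zymosan. CF defects depend on the cargo and macrophage source, and often concern bacterial killing. Your cytochalasin control supports real uptake, although four mice cannot exclude a modest effect.

Check which CF strain you have. Macrophages from gut-corrected Tg(FABP-hCFTR) mice express human CFTR, which could hide a defect, though functional rescue is unproven. If that is your line, test the cells by RT-PCR with primers that detect human CFTR, since mouse-specific ones miss it, and repeat with transgene-free donors.

Next is saturation, since 90 minutes may let slower cells catch up. Try 15, 30 and 60 minutes at roughly one, three and ten particles per cell. Separation only at early times or low doses would point to this.

Daily variation could also hide a difference. Run littermate pairs together with one well-dispersed particle batch and bead-checked cytometer settings. Replot your existing results as CF to wild-type ratios within each day, which costs nothing.

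Finally, pHrodo combines uptake with acidification. Separate them using zymosan with a pH-insensitive green label, quenching external particles with trypan blue.

Hold the litter, reconfirm the strain and genotypes, and run that time and dose comparison on spare cells or frozen marrow. If you have neither, use one pair and freeze the surplus. Should the curves still overlap in a transgene-free line, accept the result and move to Pseudomonas uptake and killing in a gentamicin protection assay, or to alveolar macrophages if your question concerns the lung environment.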